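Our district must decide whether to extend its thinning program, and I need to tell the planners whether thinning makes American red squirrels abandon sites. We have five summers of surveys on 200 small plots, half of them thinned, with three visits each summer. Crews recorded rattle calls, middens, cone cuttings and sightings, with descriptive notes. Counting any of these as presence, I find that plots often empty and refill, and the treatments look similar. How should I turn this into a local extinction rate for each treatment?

Those rates depend on knowing which plots were really occupied. Middens persist after their owners leave, and a neighbor's rattle can seem to come from inside a small plot. An erroneous record can hide a real loss or create an apparent arrival and departure. Both your turnover and the similarity between treatments could be affected.

1. Rebuild the data as binary records by sign, plot and visit.

2. Grade individual observations from the notes, using rules fixed beforehand. A confident sighting inside the plot is unambiguous. Newly stripped green cones with wet resin on a midden might also qualify, while other fresh-looking cuttings are ambiguous. Calls and active-looking middens alone are ambiguous too. Score old sign and calls not clearly inside as zero. Keep the ambiguous records, which may supply most of your real detections.

3. Give each plot a state z for each summer, starting with z ~ Bernoulli(ψ) and relating logit(ψ) to habitat. In later summers, the occupancy probability is z_previous·(1−ε) + (1−z_previous)·γ. Put thinning in logistic regressions for extinction ε and colonization γ.

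4. Model each sign as y_s ~ Bernoulli(z·p_s + (1−z)·f_s), with its own true rate p and false rate f. Set f to zero for unambiguous records, forcing z = 1. Those confirmed plots make the two rates distinguishable. This is the essential change, because separate signs without false rates would leave the bias largely intact.

5. Add a few logistic predictors for p and f, such as thinning for calls, since sound may carry differently in open stands.

6. Fit by MCMC and run posterior predictive checks by sign. Report overall detection, 1−∏(1−p_s), and overall false detection, 1−∏(1−f_s).

7. Refit with f at zero, with pooled signs, and with sightings as the only confirmation. My cone rule is a judgment and needs that test.

Give the planners the treatment difference in ε, its interval, and how it shifts among fits. The model assumes that confirmations are never wrong and signs are independent given occupancy, which is doubtful for cuttings on middens, so also try merging those two. With few confirmations, simplify and vary the priors.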